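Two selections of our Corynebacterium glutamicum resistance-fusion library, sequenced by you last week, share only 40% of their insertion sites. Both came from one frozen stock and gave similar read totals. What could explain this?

My best bet is that each selection sampled a different part of a large library. Similar read totals don't rule this out, because the limit may be the number of cells plated. In order of likelihood, I'd consider these causes:

1. Too few cells were sampled. If each clone has a 40% chance of recovery, you get about 40% overlap. Titre the thawed stock and plate at least 100 viable cells per library member.
2. Rare sites are inflating the lists. Dead cells, sequencing errors and inconsistent mapping all create apparent differences. Process both samples identically, require roughly 5 to 10 reads per site, and merge weak calls within a base or two of strong ones on the same strand.
3. Selection strength differed. Marginal fusions are sensitive to drug concentration, plating density and incubation time, so match these and use one batch of plates.

To tell them apart, plot the per-site counts against each other. Disagreement confined to low counts suggests background or shallow sequencing. Abundant sites missing in both directions suggest a bottleneck, while one list sitting largely inside the other suggests unequal selection.

If it remains unclear, make two sequencing preps from the same DNA. Poor agreement there points to the prep, so use more template and fewer PCR cycles. Meanwhile, compare by gene, which should be more reproducible.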